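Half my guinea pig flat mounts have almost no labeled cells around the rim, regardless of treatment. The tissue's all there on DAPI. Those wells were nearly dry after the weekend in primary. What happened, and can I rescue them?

Most likely the rims dried out. As the liquid fell, the edges were exposed or stuck to the plastic, losing access to antibody and possibly damaging the epitopes. DAPI survives this well, so it can look normal. A rescue is worth trying, though tissue that dried completely may stay patchy.

Check first that the blank rims came from the driest wells, then focus through one at high power. Flattened tissue with diffuse background or a tide line suggests drying. If it looks healthy, check for a folded edge or, if these are retinas, leftover vitreous blocking access. A gradual decline that also appears in the wet wells may simply be normal low peripheral density.

Try one or two mounts first. Soak the coverslips off in PBS without pulling, rehydrate overnight at 4°C, and gently unfold the edges and remove any vitreous. Block for two hours in 5% normal serum with 0.5% Triton, then give them fresh primary at your usual dilution for three days at 4°C, free floating on a rocker. Wash three times for an hour each and apply secondary overnight. Include a piece that stained well as a positive control.

If the rim stays blank, try citrate retrieval at pH 6, around 80°C for 20 to 30 minutes, provided your antigen tolerates it and you don't need native fluorescence. Failing that, count only a central zone at the same eccentricity in every mount, chosen blind to treatment, and treat the rims as missing data. Before pooling restained mounts with the others, check that their central counts haven't shifted.

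Next time, use at least 500 µl per well in a 24-well plate, or more if needed to cover the tissue while rocking. Fill spare wells with water, seal with Parafilm and keep the plate in a humid box. If antibody is scarce, a capped 2 ml tube is safer over a weekend than a smaller volume in a plate.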